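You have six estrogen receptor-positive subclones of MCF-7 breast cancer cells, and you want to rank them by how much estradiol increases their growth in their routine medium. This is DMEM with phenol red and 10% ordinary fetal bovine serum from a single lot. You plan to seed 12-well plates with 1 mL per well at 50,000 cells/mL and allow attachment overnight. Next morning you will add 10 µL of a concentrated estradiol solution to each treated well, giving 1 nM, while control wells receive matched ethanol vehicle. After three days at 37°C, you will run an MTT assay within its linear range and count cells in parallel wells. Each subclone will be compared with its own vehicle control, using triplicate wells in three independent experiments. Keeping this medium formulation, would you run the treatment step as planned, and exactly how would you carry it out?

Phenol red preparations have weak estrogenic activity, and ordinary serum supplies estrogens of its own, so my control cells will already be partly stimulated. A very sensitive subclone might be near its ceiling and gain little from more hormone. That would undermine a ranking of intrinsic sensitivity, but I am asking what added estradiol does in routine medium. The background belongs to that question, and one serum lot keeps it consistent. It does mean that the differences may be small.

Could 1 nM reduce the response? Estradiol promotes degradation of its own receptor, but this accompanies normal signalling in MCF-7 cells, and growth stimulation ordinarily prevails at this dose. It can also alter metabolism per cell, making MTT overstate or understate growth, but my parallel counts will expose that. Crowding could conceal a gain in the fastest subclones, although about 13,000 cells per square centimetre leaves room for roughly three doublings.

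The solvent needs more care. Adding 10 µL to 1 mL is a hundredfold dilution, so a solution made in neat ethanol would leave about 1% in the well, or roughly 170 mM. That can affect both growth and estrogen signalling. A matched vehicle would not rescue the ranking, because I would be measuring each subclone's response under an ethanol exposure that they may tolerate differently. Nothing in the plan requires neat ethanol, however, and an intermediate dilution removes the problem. The millilitre already in the well is a separate matter, and here I rely on what has been observed experimentally in these cells. Left unchanged, their medium becomes conditioned and can suppress the estradiol response, particularly at my planned density and even with room left to grow. The responsible factors are unknown and the evidence is narrow, but this is a likelier cause of a flat result than the ceiling I considered, since the serum contributes only several picomolar estradiol. Re-dosing or topping up does little, so the old medium has to come off.

I would therefore drop the 10 µL addition and seed at 10,000 cells/mL. After overnight attachment, I would aspirate a few wells at a time and run 1 mL of warm treatment medium down each wall. For that medium, I would dilute 10 µM ethanol stock a hundredfold in complete medium, then add 100 µL to 9.9 mL, giving 1 nM estradiol and 0.01% ethanol. Vehicle would be prepared identically. To gauge the benefit, I would include one unchanged plate in the first experiment. The ranking itself would come from treated and control wells given fresh medium every 24 hours until readout.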